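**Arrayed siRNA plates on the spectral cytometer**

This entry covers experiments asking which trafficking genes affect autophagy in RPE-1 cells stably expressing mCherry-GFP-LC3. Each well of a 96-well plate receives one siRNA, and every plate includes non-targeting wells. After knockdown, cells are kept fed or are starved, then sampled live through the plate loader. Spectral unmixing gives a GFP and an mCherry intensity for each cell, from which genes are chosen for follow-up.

Keep the two unmixed signals separate throughout scoring. Lysosomes quench GFP and then digest mCherry, and both can fade by similar amounts within six hours. A knockdown that blocks flux may therefore raise both, leaving their ratio almost unchanged. Unmixing does not prevent this cancellation.

1. Transfect a companion line expressing mCherry-GFP without LC3 with the same siRNAs, and handle it identically. Knockdowns can change fluorescence independently of autophagy.
2. Establish the timing by starving cells for several intervals around six hours. Use an early one at which both signals fall beyond replicate noise. This local check is required because findings are inconsistent between laboratories. Never fix the samples, as that collapses the lysosomal pH gradient.
3. Calculate F = siRNA-well median / non-targeting median for each line and fluorophore. Match the plate and feeding condition, because effects may differ or reverse between fed and starved cells.
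4. Calculate R = F(LC3 line) / F(companion line). Even small nonspecific shifts can distort a modest response.
5. Record formation = 1 − R(GFP) and degradation = 1 − R(mCherry). This preserves the change the colours share. A positive score means the knockdown activates that stage, and a negative score means it inhibits it.
6. Graph formation against degradation. Set limits from non-targeting variation across at least three independent experiments so that they reflect day-to-day noise.
7. Flag inducing knockdowns by GFP loss, then inspect mCherry. Loss of both supports complete flux, while GFP loss alone points to delayed or limiting breakdown.
8. Repeat hits at several siRNA concentrations, since the strongest formation response may leave degradation unchanged.
9. Verify the route of loss. Bafilomycin A1 should largely preserve both signals, and brief proteasome inhibition should not. Confirm hits by LC3 immunoblot with and without bafilomycin.
10. Assess GFP-Rab7 turnover and LysoTracker staining in separate cells, because a knockdown may disturb the whole endolysosomal system.

Per-cell ratios reduce expression noise and have not been shown to be inferior overall. They remain acceptable once mCherry is verified to be stable under the treatments used.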